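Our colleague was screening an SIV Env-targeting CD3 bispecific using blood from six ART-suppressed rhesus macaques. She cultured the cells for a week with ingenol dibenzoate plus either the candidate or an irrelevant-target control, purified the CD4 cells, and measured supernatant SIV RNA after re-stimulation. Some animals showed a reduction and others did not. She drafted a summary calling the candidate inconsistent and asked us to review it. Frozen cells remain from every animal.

Measure what the ingenol does by itself in each animal, by repeating the assay with vehicle and agonist-only arms. PKC agonist pretreatment can lower the later response, possibly by depleting or desensitizing responsive cells. Her matched control avoids crediting that drop to the candidate, but cannot show whether the candidate had much left to remove.

1. Divide each animal's cells among vehicle (V), ingenol alone (A), ingenol plus control (C), and ingenol plus candidate (T). Use replicates, match total bispecific concentrations, and maintain antiretrovirals throughout.
2. Purify CD4 cells on day seven. Re-stimulate equal viable numbers from all arms, vehicle included, for three days, and measure RNA.
3. Calculate A/V and flag animals whose drop exceeds replicate variation. Settle the rule before opening the new T results.
4. Confirm that C/A is close to one. Otherwise, CD3 engagement may be having target-independent effects.
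5. Calculate 100 × (1 − T/C) from replicate medians and apply a rank test. Make sure C is far enough above the quantification limit for a further fall to show.
6. Present all animals together and by flag. A null in a flagged animal is inconclusive about killing, so sample additional animals to allow for these. If half cannot show an effect, the pooled mean log reduction roughly halves.

Should the vials run short, give up A and keep V. C/V approximates the agonist's effect if the control is inert, although using C in both ratios lets noise exaggerate group differences.

The evidence for this masking is thin and comes from human cells, so her own A/V values must show whether the drop occurs in macaques. Flags guide interpretation and never justify removing an animal. Her summary should also say that lower RNA does not prove cell death, and that proviruses first activated at re-stimulation can conceal real killing.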